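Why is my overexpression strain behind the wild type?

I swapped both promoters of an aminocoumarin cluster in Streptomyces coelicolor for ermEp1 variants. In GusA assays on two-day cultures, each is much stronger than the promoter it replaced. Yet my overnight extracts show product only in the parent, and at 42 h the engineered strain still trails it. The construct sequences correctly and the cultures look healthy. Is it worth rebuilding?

Best answer: Let it grow longer before you rebuild anything. Your GusA assay shows strength on day two, which says little about when expression began. Even nominally constitutive promoters can postpone production by something like half a day, then sustain it for days after the parent has peaked. Support for that figure is limited, and late transcription is a likely but unproven explanation, so test both.

Grow three flasks per strain and measure product and dry biomass every 12 h, plus a few times between 12 and 30 h. Keep going for at least 96 h, and longer if the titer is rising. Onset lies between your last negative and first positive samples. Compare the strains at their respective maxima.

Repeat the GusA assays for old and new promoters at those times in production medium. Subtract promoterless activity and divide by dry biomass, then confirm with cluster RNA.

If the final titer is still low, examine balance. Try each replacement alone, and pair one strong variant with one of roughly native strength. Boosting both operons can reduce total output.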